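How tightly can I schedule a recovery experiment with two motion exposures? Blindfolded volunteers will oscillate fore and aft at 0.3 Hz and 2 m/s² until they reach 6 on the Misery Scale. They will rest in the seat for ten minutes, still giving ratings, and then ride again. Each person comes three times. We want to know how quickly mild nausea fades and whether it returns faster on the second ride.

**Best answer:** Build the schedule on the assumption that some people will vomit just as the rest begins. With repeated sessions of this motion, roughly a quarter of adults have one or more episodes of retching or vomiting within 30 seconds of reporting 6. The label "mild nausea" therefore doesn't guarantee a quiet recovery, even if the ratings had levelled off.

Tell volunteers this when they consent, and put bags and a cleanup kit by the seat. Nobody has a firm rate per session, so reserve spare time in one booking out of four as a cautious allowance. Decide now that retching cancels the second ride, and record those cancellations.

During piloting, explain that 6 is the onset of mild nausea, and give people another way to halt the sled. Pair each rating with a yes/no nausea question. Observe them for the first five minutes of rest, then ask about the timing and strength of their nausea.

A cutoff of 4 or 5 may or may not prevent vomiting, and would leave you no nausea to follow. Use 6 and lengthen your bookings.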